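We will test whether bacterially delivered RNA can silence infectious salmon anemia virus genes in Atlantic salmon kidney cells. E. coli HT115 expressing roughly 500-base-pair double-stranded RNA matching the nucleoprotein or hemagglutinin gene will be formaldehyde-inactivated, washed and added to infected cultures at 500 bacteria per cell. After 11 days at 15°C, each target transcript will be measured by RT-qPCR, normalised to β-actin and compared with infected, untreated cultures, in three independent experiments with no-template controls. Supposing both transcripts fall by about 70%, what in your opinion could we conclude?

The detail that stands out is the 500-base-pair double-stranded RNA. Salmon cells, like other vertebrate cells, recognise long duplexes as a sign of infection through receptors such as TLR3 and MDA5, and respond with type I interferon regardless of sequence. Any delivery efficient enough for silencing could also trigger this response, and the bacteria add immune stimuli of their own.

Could that explain a 70% fall? It is only about threefold, and even modest inhibition, compounded over 11 days of viral replication, could produce it. The untreated cultures receive neither bacteria nor duplex, so they do not share this effect. Normalising to β-actin cannot remove it, and no-template controls only check the PCR.

You could conclude that the preparations lower viral transcript levels, but not that they silence their targets. Add HT115 expressing an unrelated duplex of similar length and amount, plus bacteria without a duplex, and measure interferon and Mx transcripts. A clearly greater reduction with the viral sequences, at comparable interferon induction, would support sequence-specific silencing.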